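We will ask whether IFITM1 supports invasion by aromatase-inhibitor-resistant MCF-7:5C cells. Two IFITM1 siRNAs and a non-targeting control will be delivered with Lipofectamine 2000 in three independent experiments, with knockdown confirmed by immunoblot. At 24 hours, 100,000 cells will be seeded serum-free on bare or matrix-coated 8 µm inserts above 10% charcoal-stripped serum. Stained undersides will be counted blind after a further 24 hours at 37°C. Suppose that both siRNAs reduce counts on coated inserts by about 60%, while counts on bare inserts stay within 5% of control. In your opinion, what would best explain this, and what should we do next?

The best explanation is that IFITM1 helps these cells get through extracellular matrix, while their basic ability to migrate towards serum is largely unaffected by the knockdown. The next step is to find out which part of crossing the matrix depends on it.

The comparison between the two kinds of insert carries the argument. A fall on coated inserts alone would make me wonder whether the knockdown was killing cells and simply leaving fewer to cross. However, the cells on bare inserts receive the same siRNAs, are seeded at the same density and spend the same 24 hours under the same serum conditions. Enough death to remove 60% of the invading cells should lower those counts substantially too, yet they stay within 5% of control. Death would have to occur almost exclusively on matrix, which generally supports survival, so it is not a persuasive explanation. The same comparison argues against slower proliferation or a general loss of motility.

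Agreement between two siRNAs makes a sequence-specific off-target effect unlikely, and the non-targeting control accounts for exposure to Lipofectamine. With confirmed knockdown, blind counting and three independent experiments, you can report that IFITM1 supports invasion by MCF-7:5C cells in this assay. Show both sets of counts, together with the ratio of coated to bare counts for each experiment, which would be about 40% of the control ratio.

For the mechanism, I would first compare matrix degradation using fluorescent gelatin, and examine MMP-2 and MMP-9 in conditioned medium by zymography, along with MT1-MMP by immunoblot. In parallel, measure adhesion to the same coating. Reduced degradation with normal attachment would point towards proteolysis, whereas poor attachment would direct attention to integrins. Re-expressing siRNA-resistant IFITM1 would then show whether the affected activity and invasion recover together.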